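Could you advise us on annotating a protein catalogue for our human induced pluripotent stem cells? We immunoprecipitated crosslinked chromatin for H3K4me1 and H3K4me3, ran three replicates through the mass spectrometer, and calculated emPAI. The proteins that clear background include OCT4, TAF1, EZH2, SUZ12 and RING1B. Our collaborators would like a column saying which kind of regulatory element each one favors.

The usual rule assigns promoters to H3K4me3 and enhancers to H3K4me1, but pulldowns sample a protein's whole territory. Polycomb covers broad stretches around repressed promoters that carry little of either mark, so expect almost equal scores, with PRC2 slipping into the enhancer category. Keep the ratio beside each call, and label EZH2, SUZ12, RING1B and all other PRC1 and PRC2 subunits unreliable. Read their enhancer calls as possible binding around repressed promoters. The evidence comes from one mouse stem cell line, so check human ChIP-seq across entire bound regions.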